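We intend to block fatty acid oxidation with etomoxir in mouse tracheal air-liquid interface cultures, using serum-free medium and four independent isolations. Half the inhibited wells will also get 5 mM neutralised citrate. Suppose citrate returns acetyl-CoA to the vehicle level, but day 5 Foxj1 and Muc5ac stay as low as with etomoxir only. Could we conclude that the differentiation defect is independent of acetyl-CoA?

Best answer. That inference treats a defect seen before and after a correction as having the same cause both times. Yet a correction can remove one obstacle and introduce another, leaving the endpoint where it was. Your etomoxir wells might stall for lack of acetyl-CoA, and your combination wells because of citrate. The metabolite measurement can't distinguish this from independence, so you risk a false rejection.

Neutralised citrate or acetate at 5 mM can be enough to block airway differentiation with no inhibitor present. Feedback on oxidation has been suggested, and the evidence is limited. Run citrate by itself, with sodium matched, and look at those markers before spending anything on metabolites. If they are as low as with etomoxir, report the rescue as uninformative and try less citrate.

Then see whether cutting cytosolic acetyl-CoA production mimics etomoxir. Unvalidated starting doses are 2 mM benzenetricarboxylate for SLC25A1 and, separately, 60 µM SB204990 for ATP citrate lyase, with mature cells scored around day 10. Results are mixed for unknown reasons: these compounds can spare mouse ciliation, whereas knocking down either target or adding BMS-303141 reduces it in human cultures. So try those alternatives, and confirm that histone acetylation drops, before you report no effect.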